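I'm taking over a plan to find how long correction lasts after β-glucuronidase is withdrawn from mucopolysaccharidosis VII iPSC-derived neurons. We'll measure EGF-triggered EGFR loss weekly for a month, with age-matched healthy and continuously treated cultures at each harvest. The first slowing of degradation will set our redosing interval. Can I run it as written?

Culture aging could mimic relapse, but the age-matched groups take care of that. I'm less comfortable having one sentinel watch a process with several independent ways to fail. If its own pathway never suffers, it will signal health throughout, whatever happens to the others.

EGFR may never slow, since even untreated patient neurons can degrade it normally. I would then credit the enzyme with a month of protection and dose too rarely. The enzyme-responsive defect, on the modest evidence available, affects the receptor CAR, probably through its raft-dependent uptake, and appears in neurons but not progenitors.

I need both routes represented before calling degradation intact at any week. I'll add CAR wells, binding recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C and chasing at 37°C for 0, 0.5 and 2 hours. First I'll confirm that healthy and treated neurons lose CAR while never-treated patient neurons retain it. Then I'll set the interval by whichever receptor begins to persist first.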